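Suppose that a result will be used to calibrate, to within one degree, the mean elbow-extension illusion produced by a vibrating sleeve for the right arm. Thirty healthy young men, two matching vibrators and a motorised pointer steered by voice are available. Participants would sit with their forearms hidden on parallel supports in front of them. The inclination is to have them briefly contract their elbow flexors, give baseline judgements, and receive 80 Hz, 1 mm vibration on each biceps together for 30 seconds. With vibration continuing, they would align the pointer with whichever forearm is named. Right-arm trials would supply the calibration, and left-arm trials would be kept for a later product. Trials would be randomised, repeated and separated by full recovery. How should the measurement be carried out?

The pointer angle records where a participant feels the named forearm to be, and subtracting baseline gives the shift during vibration. That shift would be measured with both biceps vibrating, however, and then assigned to a sleeve that vibrates only the right.

Pointer bias seems manageable, since a constant offset cancels on subtraction and voice steering avoids moving either arm. Muscle history changes spindle sensitivity, but the brief flexor contraction standardises it, and full recovery deals with carry-over. Sampling error deserves a calculation. If the standard deviation between men were three degrees, thirty would give a standard error of about 0.55 degrees and a 95 per cent interval of roughly 1.1 degrees either way. That is near the target, but leaves almost no room for systematic error.

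So can I assume that the left arm's vibration leaves the right arm's judgement untouched? Vibration drives biceps spindles, which signals a longer muscle and a more extended elbow. But the brain also uses the relationship between the arms to locate each one, especially when they are side by side in front of the body. With only the right vibrated, the signals say that it has extended and that the arms have separated. With both vibrated, they say that the arms remain aligned. Losing that difference could shrink the illusion, while any blending of the two extension signals could enlarge it. Naming one forearm does not switch off input from the other. For an illusion of, say, six degrees, a twenty per cent interaction would exceed the whole tolerance, and neither repetition nor randomisation would expose it, because every trial contains it. I am unsure of its size, but think the risk is substantial.

The calibration should therefore come from vibrating the right biceps alone, with the left arm resting unvibrated on its support. Keep the contraction, baseline, hidden forearms, pointer and recovery periods as proposed, and collect the data for the later product in separate trials that vibrate only the left.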